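When does averaging make a measurement worse? Brush someone's visible hand alongside a rubber one, and both can seem to be theirs and to feel the touch. Substitute a wrong-sided rubber hand, and ownership weakens while the doubled touch can persist. Average the two ratings, and the change may disappear.

Immunologists meet a sharper version when depleting dendritic cells, a family of immune cells, in inflamed mouse lungs. Some types dwindle while another expands, leaving the total steady. In both cases, one number has been asked to speak for things that disagree.

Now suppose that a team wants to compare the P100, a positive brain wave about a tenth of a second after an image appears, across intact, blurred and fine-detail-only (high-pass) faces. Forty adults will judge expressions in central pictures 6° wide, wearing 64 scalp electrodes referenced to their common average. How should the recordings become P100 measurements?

Neighbouring electrodes invite averaging just as questionnaire items do, and they can conflict as the lung cells do. At the customary sites on the back of the head, O1, Oz and O2, high-pass faces can yield a negative wave, probably because fine detail triggers an overlapping response. Blending this with positive readings nearby would make the P100 seem feebler than it is.

The team should measure all three picture types farther to the sides, at PO7 and PO8. Laboratories have had mixed results, so anyone trying this should plot each type at all five sites and use only consistently positive ones. A single merged plot can hide the flip. Nor is there agreement on whether the high-pass peak comes sooner or later, or is bigger or smaller. Search from 60 to 140 milliseconds in every condition, and beyond if any peak needs the space.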